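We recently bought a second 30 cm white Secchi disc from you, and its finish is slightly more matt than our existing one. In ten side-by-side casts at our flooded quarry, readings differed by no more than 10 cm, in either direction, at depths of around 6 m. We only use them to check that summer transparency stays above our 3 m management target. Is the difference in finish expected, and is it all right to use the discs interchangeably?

Yes, you can use the two discs interchangeably. Slight differences in finish are normal between batches, or between a new disc and a used one, and have little effect on the reading.

Your comparison shows this well. A difference of 10 cm at 6 m is under 2%, within ordinary variation between casts, and neither disc read consistently deeper. With transparency at about twice your 3 m target, it won't affect your assessment, so no correction or further testing is needed.

Just note the new disc and your comparison in the log, and rinse both after use to keep them white.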